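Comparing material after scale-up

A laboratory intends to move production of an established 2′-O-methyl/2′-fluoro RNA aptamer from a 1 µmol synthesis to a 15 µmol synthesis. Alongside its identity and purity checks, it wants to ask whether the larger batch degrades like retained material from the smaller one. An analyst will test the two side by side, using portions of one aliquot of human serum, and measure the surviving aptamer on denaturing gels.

Run the paired comparison in the one aliquot, as proposed. Several sera are needed when the purpose is to accept or reject a candidate molecule, because half-lives for this chemistry differ more than tenfold between mild and reactive human sera. Here the purpose is to compare two preparations, and the serum is common to both. A gap between their curves cannot be a difference between sera.

First, measure the concentration of each stock and dilute both into the same buffer. Put them through the same folding procedure. Thaw the serum, mix it gently and distribute equal volumes into four tubes, giving duplicate reactions for each batch.

Second, add equal amounts of aptamer and take a starting sample from every tube at once. Hold the tubes together at 37 °C and sample again at 15 minutes, 1 hour, 4 hours and 24 hours. This spacing accommodates either fast or slow decay. Stop and store every sample identically, so that digestion does not continue while it awaits analysis.

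Third, separate the samples on denaturing gels, keeping corresponding samples from both batches on the same gel. Quantify the full-length bands without saturating the detector, and divide each by the starting band from its own reaction. Plot these fractions against time and estimate where each curve crosses one half. If a curve stays above that level, state that the half-life exceeds 24 hours. Two such results show that both batches last a day, although they do not show equal half-lives.

Finally, compare the separation between batches with the variation between duplicates and the assay's normal repeatability. A reproducible difference warrants examining the preparations, beginning with the identity and purity results. Curves that coincide within that variation support the conclusion that the batches decay alike in this test.

The analyst should record the serum lot and complete the comparison without ordering additional sera.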